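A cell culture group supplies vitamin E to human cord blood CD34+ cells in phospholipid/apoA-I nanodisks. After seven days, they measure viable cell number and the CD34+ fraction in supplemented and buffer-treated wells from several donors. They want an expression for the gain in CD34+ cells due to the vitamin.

Let N be the viable count multiplied by the CD34+ fraction. Buffer wells yield B cells of this phenotype. Adding disks multiplies that yield by some factor c, and loading them with vitamin multiplies it by a further factor v:

N(buffer) = B

N(empty) = B × c

N(loaded) = B × c × v

Loaded divided by buffer therefore equals c × v, which isolates the vitamin only if c = 1.

That assumption is unsafe. In sorted mouse Lin− Sca-1+ c-Kit+ (LSK) cultures, empty disks can raise total and LSK numbers without detectable β-catenin stabilization. Nor does HDL's suppression of progenitors in vivo or under LDL stimulation imply c < 1, since it may reflect reversal of cholesterol-driven growth.

Two unknown factors require a third condition. Run empty disks matched for lipid composition, lipid and apoA-I dose, detergent and feeding, then solve:

c = N(empty) / N(buffer)

v = N(loaded) / N(empty)

Pair comparisons by donor, and repeat for total cells. The mouse evidence is limited and human cells may respond differently, so measure c across doses for all seven days.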